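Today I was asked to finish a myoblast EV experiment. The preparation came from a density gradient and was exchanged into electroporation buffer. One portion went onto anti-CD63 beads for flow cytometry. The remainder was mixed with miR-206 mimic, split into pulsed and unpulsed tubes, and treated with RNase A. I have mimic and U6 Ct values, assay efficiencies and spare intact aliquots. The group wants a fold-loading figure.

The mention of beads makes me trace which material went where. If EVs meet mimic while attached to antibody beads, the beads retain RNA through washing and digestion. Both readings then carry a large background, and their ratio shrinks toward one. I would want such an experiment repeated with poly(A) applied ahead of the cargo.

Here, though, only the cytometry portion touched beads. The EVs that received mimic were free throughout, so there is no bead background to remove. I see no reason to repeat the run with carrier, especially as it can make measured loading worse for free EVs.

I will do the standard calculation. Each assay's ΔCt is its unpulsed value minus its pulsed value, and its fold change is its amplification factor raised to that ΔCt. Dividing the miR-206 fold change by the U6 fold change gives the requested figure.

As always, I will check that the tubes were stored alike. Before describing the cargo as encapsulated, I will digest a spare aliquot with detergent present, since pulses can generate nuclease-resistant aggregates.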